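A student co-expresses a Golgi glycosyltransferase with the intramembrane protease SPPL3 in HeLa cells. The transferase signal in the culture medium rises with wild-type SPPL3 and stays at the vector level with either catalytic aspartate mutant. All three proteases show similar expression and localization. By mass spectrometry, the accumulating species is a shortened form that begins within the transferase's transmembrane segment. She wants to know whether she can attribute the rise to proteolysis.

She should report the rise as dependent on proteolysis, using the comparison she already has.

**Question 1. When can aspartate mutants give a false answer about cleavage?**

They can mislead when the protein that accumulates is intact. The catalytic aspartates may help bind and shield such a partner, so changing either one can remove protection along with activity. That situation calls for binding measurements and an inactive mutant that keeps both aspartates, such as a PAL-motif mutant.

**Question 2. Which observation removes that worry here?**

The measured species starts inside the transmembrane segment and has been released from the cell. It is itself a cleavage product, with an end where an intramembrane protease would cut. Shielding an uncut protein in the Golgi would not create that end.

**Question 3. How should she finish the analysis?**

She should quantify the released form across independent transfections, normalize for the amount of cell material and transferase expression, and compare wild type with vector and the mutants, giving confidence intervals. Her conclusion needs no further class of mutant.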